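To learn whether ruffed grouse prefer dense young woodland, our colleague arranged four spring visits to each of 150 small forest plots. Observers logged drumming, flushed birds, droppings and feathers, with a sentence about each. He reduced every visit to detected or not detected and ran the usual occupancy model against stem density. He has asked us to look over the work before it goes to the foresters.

This draft probably puts grouse in too many plots and may understate their response to stem density. Drumming is hard to locate, so a bird in a nearby thicket can be credited to an open plot. Winter droppings can also pass for fresh ones. His model must believe both mistakes, and would still believe them if he merely split the signs apart. Discarding droppings would waste useful evidence.

First, he should restore a yes-or-no record for every sign on every visit.

Second, and most importantly, he should sort individual observations by certainty, using written criteria. A clearly identified bird inside the boundary is unambiguous, but a blur of wings is ambiguous. Diagnostic droppings on last night's snow are unambiguous, but those that simply look recent are ambiguous, as are feathers and drumming. Plainly weathered material and sounds not clearly inside count as zero. Each grade of a sign gets its own record.

Third, he should let plot occupancy be z ~ Bernoulli(ψ), with logit(ψ) = a + b × stem density. Record type s is positive with probability z·p_s + (1−z)·f_s, giving it its own true rate, p_s, and false rate, f_s. For unambiguous records, f_s is zero. These establish some plots as occupied, which is how the model separates the rates.

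Fourth, he should use sparing logistic regressions for each sign's rates, such as date for drumming.

Fifth, he should fit by MCMC, make posterior predictive checks sign by sign, and report 1−∏(1−p_s) and 1−∏(1−f_s) as overall true and false detection per visit.

Finally, he should see how occupancy and b move when false rates are zeroed, signs are pooled, or only clear sightings confirm.

Signs must be independent given occupancy, and confirmations must be right. Sparse confirmations call for a simpler model and several choices of prior. Because true occupancy is unknown, the refits reveal sensitivity to assumptions and cannot prove accuracy.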